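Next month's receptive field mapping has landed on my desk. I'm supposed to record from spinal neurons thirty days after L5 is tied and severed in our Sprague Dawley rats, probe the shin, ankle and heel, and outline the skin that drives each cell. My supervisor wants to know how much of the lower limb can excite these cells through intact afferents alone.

By day thirty, my maps could include L5 input. In these rats, the nerve finds its way around the tie, conducts from the sciatic nerve by two weeks, and reaches the paw in three to four. Its receptive fields below the knee are robust by four weeks, exactly where I'll be probing.

The first surgery therefore can't justify calling those fields spared. A fresh cut abolishes evoked L5 responses, so just before mapping I'll dissect out the stump and all its regrowth and sever them at the old injury site.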